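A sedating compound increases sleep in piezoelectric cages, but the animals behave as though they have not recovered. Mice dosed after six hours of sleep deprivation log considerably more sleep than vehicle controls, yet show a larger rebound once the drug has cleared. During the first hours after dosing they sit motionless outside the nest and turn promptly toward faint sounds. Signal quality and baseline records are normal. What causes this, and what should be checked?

Most likely the compound is producing quiet wakefulness that the piezo system scores as sleep. The classifier relies on stillness and regular breathing, which a sedated but awake mouse also shows. Sitting outside the nest and turning toward faint sounds both suggest wakefulness, since recovery sleep should raise the arousal threshold. The sleep debt therefore goes unpaid and appears as rebound after clearance.

The other possibility is light or fragmented sleep, with suppressed slow waves or REM. Withdrawal is less likely to explain the behavior during dosing.

Check with EEG and EMG, recorded alongside piezo and video. A crossover in six to eight mice, with the same deprivation and a week between treatments, is a reasonable start. Record through 24 hours after clearance. Waking EEG during piezo sleep confirms misclassification, whereas true NREM with low delta power, short bouts or little REM indicates poor recovery. Include dosing without deprivation, because some sedatives slow the EEG even in awake animals.

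While arranging that, play graded sounds during epochs scored as sleep and compare response thresholds with vehicle. Also check body temperature and motor function, since cold or impaired mice sit still.

If the immobility is wakefulness, try a lower dose and use EEG as the endpoint. Until then, report the piezo result as immobility.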